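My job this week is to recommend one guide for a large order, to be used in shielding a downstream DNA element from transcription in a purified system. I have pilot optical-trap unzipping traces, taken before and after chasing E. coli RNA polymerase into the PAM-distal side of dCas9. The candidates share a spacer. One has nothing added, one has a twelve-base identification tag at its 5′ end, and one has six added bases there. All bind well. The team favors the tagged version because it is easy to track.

I need to know what those added bases pair with before anything else. Polymerase rezips the bubble and evicts the guide from its 5′ end. If the tag dangles, I expect poorer shielding, probably because it helps the hybrid begin peeling. Good binding doesn't answer that. If the six bases form an inverted repeat pairing with the displaced strand, they should bridge the bubble and cut read-through from around four in ten to around one in ten. If they don't, I'll design a version that does.

The tail penalty has thin support, so I'll compare plain, tagged and bridging guides directly. The pilot sets the size. For 80% power at two-sided 5% significance, I need about 100 collisions per guide to separate 40% from 60%, or 390 to separate 40% from 50%, spread across chambers.

I'll stall polymerase, bind dCas9, wash, chase, quench and unzip. Chase time and GreB stay fixed, because GreB alone substantially increases passage.

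Raw counts include templates where no collision happened. For each chamber I need the starting fractions with both proteins (B), polymerase only (A), dCas9 only (C) and neither (N). Separate measurements give spontaneous loss of polymerase (r) and of dCas9 with each guide (d). After the chase, U is the fraction with polymerase over 60 base pairs upstream of the target, and F is the fraction bare or with polymerase downstream.

c = 1 − U/[(A + B)(1 − r)]

q = c(1 − r) + r

Read-through = (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)]

A polymerase that removes dCas9 but stalls counts as removal without read-through.

Before ordering, I'll check for near-zero PAM-proximal passage, agreement with bulk run-off, and loss of the PAM-distal force dip in most bridging-guide traces. Then I'll recommend the guide with the lowest corrected read-through, which I expect to be the bridge.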